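The oil-mist assay is intended to rank bacterial colonies by surfactant activity, using the halo that each forms on sprayed agar. Halo width, however, also depends on how far the molecules move. A potent producer can rank low, probably because its poorly soluble surfactant stays close to home.

Staining tumour spheroids with LysoTracker Deep Red poses a related problem. The dye is associated with stress, but its total signal follows the quantity of living tissue, so untreated spheroids shine most. In both assays, a physical circumstance, whether mobility or bulk, helps to decide a ranking that is easily attributed to something else.

**Worked case**

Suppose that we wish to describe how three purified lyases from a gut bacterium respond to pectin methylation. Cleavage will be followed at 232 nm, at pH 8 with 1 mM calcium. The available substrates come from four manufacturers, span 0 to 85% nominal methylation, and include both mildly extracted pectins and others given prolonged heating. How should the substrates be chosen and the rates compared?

Materials with different histories seldom differ only in the property on the label. If an unlisted property also increases the response, the samples richest in it rise in the ranking, and the labelled property receives the credit.

Prolonged heating can break pectin chains, so length enters this comparison as mobility enters the halo and bulk enters the fluorescence. Shorter pectins are often cleaved faster, an observed association that does not hold for every lyase. A degraded, highly esterified product could therefore create a spurious preference for high methylation.

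Indeed, length can predict activity more strongly than methylation, and the two must be separated for each enzyme. Collect about fifteen pectins, measure their methylation, and determine number-average molecular weight by size-exclusion chromatography. Confirm that the two are not strongly correlated. Regress rates at 0.5 mg/mL on standardised size, galacturonic acid content, methylation and its square, then refit without each pectin in turn. With only a handful, compare those of similar size instead.

Finally, methylation often changes Km far more than Vmax, so the favoured substrate can lose its lead as concentration rises. Assay three similarly long pectins, near 0, 55 and 80% methylation, from 0.01 to 2 mg/mL. Accept a preference only when it survives adjustment for size and agrees with these kinetics.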